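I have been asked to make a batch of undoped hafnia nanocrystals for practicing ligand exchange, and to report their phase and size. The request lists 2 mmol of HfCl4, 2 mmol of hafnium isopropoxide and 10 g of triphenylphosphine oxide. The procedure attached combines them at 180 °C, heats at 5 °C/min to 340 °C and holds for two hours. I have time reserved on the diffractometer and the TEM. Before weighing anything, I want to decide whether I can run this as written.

The slow climb is the part that deserves a thought. It matters when the solvent is trioctylphosphine oxide and the goal is tetragonal hafnia. In that liquid, gradual heating gives monoclinic rods, probably because nucleation starts on the way up. Tetragonal dots require dropping the mixed powders into solvent already at 340–390 °C.

My solvent, however, is triphenylphosphine oxide. It gives monoclinic prisms either way, and hot addition makes essentially no difference to their size or shape. The request does not specify a phase, so those prisms will do. I would gain nothing by opening a flask at full temperature, and I will follow the procedure as written.

First, I will weigh 0.64 g of HfCl4 and 0.95 g of hafnium isopropoxide isopropanol adduct in the glovebox, mix them and seal them in a transfer vessel.

Next, I will degas the 10 g of solvent in a 100 mL three-neck flask and bring it to 180 °C under argon, where it will be molten. The apparatus goes behind a shield and vents into the hood, because the reaction releases flammable and corrosive vapors.

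I will then add the powder against an argon counterflow with vigorous stirring, raise the temperature at 5 °C/min to 340 °C and hold it for two hours.

Afterward, I will let the flask cool. This solvent solidifies well above room temperature, so I expect to break up the cooled mass, wash it repeatedly with acetone and collect the particles by centrifugation.

Finally, I will record an X-ray pattern and measure a few hundred particles by TEM, keeping the electron dose low. I expect monoclinic prisms. If that is what I find, the synthesis has worked normally, and I can hand over the batch with its phase and size distribution.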